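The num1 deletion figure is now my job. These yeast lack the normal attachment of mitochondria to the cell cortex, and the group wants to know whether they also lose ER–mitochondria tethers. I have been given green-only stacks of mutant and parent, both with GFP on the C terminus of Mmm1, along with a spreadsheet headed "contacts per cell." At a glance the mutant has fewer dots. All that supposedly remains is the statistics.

That heading has to become "Mmm1 foci per cell." This ER-anchored reporter makes foci without mitochondria or detectable partner subunits in something like a quarter of cells, even when the average looks right. That estimate is thinly supported, and I cannot assume it holds equally in both strains.

I'll tag native Mdm12 at its C terminus in each, add a matrix marker, and take full-depth stacks at 0.2–0.3 µm spacing. A dot will count if it lies on or next to a mitochondrion within a slice. If I reuse the Mmm1 strains, they get the same marker and test, ideally with a second subunit, and I'll give the fractions of dots dropped and cells affected separately for mutant and parent.

Even a verified decrease needs care. Losing cortical anchoring can cut the count by about half while foci brighten and Mdm12 abundance holds steady. I'll therefore compare mitochondrial morphology, measure intensity per focus and blot for Mdm12 before I write that any tethers were lost.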